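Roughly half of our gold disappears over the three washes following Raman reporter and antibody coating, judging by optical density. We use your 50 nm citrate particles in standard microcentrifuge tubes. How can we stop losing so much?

Most likely the gold is either leaving with the supernatant or sticking to the tubes. Losing just 20% per wash halves your yield. On the next run, save each supernatant, measure its OD and inspect the emptied tubes.

Pink supernatants mean incomplete pelleting or a disturbed pellet. For 50 nm gold, start around 3,000 to 4,000 g for 15 minutes in 1 mL portions, and leave 50 µL behind. Respin coloured supernatants and pool the pellets, since simply spinning harder risks fusing them.

A red or purple film on the wall means adsorption. Use low protein binding tubes, block with 0.5 to 1% BSA for 30 minutes before washing, and wash in 2 mM borate, pH 8.5, with 0.1% BSA and 0.05% Tween 20. Add Tween only after the antibody is on.

A stubborn dark pellet or a broadened, red-shifted spectrum means aggregation, which also lowers peak OD. Spin more gently and avoid PBS washes. If the colour changes before spinning, reduce the reporter or check the antibody dose and coating pH. Thiophenol reporters with an electron-donating para group (methoxy, hydroxy or amino) can weaken the gold's negative charge enough to aggregate it, sometimes only on spinning. If you use one, spin reporter-only gold beside plain gold, and if only the coated sample clumps, try an electron-withdrawing nitro or cyano version.

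Compare OD multiplied by volume at each step, so resuspension volume doesn't mislead you. Around 70 to 80% overall recovery is a reasonable target. If you still fall short, drop to two washes and confirm that your blank and positive control are unchanged.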